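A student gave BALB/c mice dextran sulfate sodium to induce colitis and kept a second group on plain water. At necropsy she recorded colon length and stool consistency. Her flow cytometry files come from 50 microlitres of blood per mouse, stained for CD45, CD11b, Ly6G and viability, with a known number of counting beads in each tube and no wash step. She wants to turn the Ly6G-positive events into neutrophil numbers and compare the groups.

Begin with what produces a positive event. The antibody labels any cell displaying Ly6G, so after debris, dead cells and background are excluded:

Positive events = neutrophils + other Ly6G-expressing cells.

The second term can be large in mouse colon tissue. Distal absorptive colonocytes make Ly6G RNA and protein without any inflammation, whereas proximal epithelium makes little or none. Counting there requires an independent marker, such as neutrophil elastase, and exclusion of epithelial cells.

These tubes contain blood. Colonocytes are not part of the sample, so they contribute nothing to the second term, whatever the state of the bowel. Conventional Ly6G gating is appropriate, and the calculation follows directly.

1. Gate the beads separately and call the number recorded B.
2. Among the cells, select live, single, CD45-positive events.
3. Gate the CD11b-positive, Ly6G-high population, using consistent boundaries across groups. Call its event count N.
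4. Work out how much of the tube was acquired. If T beads were added and the tube was well mixed, that fraction is B/T.
5. Cells and beads are sampled in the same proportion, so the whole tube held N divided by B/T neutrophils, which is N × T/B.
6. Divide by the original blood volume:

Neutrophils per microlitre = (N × T) / (B × 50).

The volume of lysis buffer drops out because it dilutes cells and beads equally. With no wash, there is also no discarded supernatant in which to lose cells.

The student should calculate one concentration per mouse and compare the groups with mice as the replicates, reporting the difference and its confidence interval. She can describe the result as a circulating neutrophil count and use her panel as it stands.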